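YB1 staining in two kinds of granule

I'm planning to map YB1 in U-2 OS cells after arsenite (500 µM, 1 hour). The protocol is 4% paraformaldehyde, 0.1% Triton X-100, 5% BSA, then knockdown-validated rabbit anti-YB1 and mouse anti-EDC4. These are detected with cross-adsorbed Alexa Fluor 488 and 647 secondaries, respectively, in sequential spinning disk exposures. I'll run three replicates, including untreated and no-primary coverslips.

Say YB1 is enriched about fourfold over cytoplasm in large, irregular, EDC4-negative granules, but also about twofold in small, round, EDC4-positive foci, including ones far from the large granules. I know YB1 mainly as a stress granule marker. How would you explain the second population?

Small, round, EDC4-positive foci fit the description of P-bodies, so the question is whether their green signal really comes from YB1 within them.

One possibility is that bright EDC4 staining bleeds into the YB1 channel. To create twofold enrichment, the leak would have to equal the entire cytoplasmic YB1 signal. Alexa Fluor 647 is barely excited at 488 nm and emits near 670 nm, over 100 nm beyond a typical green detection window. Even if EDC4 were ten times brighter than cytoplasmic YB1, roughly 10% leakage would be needed, whereas sequential exposures through ordinary filters should give well below 0.1%. Cross-adsorption likewise makes it unlikely that the anti-rabbit secondary binds enough mouse antibody to matter.

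Another possibility is blur from neighbouring stress granules, since P-bodies often dock against them after arsenite. Resolution is roughly 250 nm laterally and 700 nm axially, so a fourfold-enriched granule could inflate the reading of a P-body touching it. That contribution becomes small a micrometre or two away, however, and cannot produce distinct peaks at distant EDC4 foci. Because P-bodies are only a few hundred nanometres across, blurring with the surrounding cytoplasm probably understates their enrichment.

The second population is therefore best explained as a real pool of YB1 in P-bodies. YB1 is an abundant mRNA-binding protein that accompanies translationally repressed transcripts, which collect in both compartments, so its use as a stress granule marker does not imply exclusivity. The result would show about fourfold enrichment in presumptive stress granules and about twofold in P-bodies, with the isolated foci giving the cleanest measurement. The untreated coverslips will show whether that P-body pool is already present or increases with stress.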